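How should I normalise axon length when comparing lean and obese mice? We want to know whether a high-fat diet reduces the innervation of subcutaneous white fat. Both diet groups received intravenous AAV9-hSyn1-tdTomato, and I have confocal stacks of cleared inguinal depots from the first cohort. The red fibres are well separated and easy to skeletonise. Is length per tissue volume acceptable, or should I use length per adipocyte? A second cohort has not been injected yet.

Before choosing a denominator, find out what your numerator contains. In inguinal fat, systemic AAV9-hSyn1 can label just a small subset of axons while missing those positive for tyrosine hydroxylase (TH) or CGRP. Diet could remodel both populations without changing your skeletons. Most of these nerves do express synapsin 1, but the short promoter fragment need not behave like the endogenous gene. Antibody amplification of the reporter does not solve this.

I would proceed as follows.

1. Stain spare first-cohort tissue for TH and CGRP and look for overlap with tdTomato. Results differ between labs, and the promoter rankings rest on limited qualitative work, so your own check matters.
2. Pilot AAV9-EF1α-tdTomato at 1e12 vector genomes per mouse, given retro-orbitally, and harvest after four weeks. EF1α labels both classes. CAG does too, but adipocytes dominate its signal.
3. Include saline-injected animals to establish autofluorescence.
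4. Co-stain whole mounts for the reporter, TH and CGRP. For each class, calculate coverage as reporter-positive stained length divided by total stained length. Do this separately for bundles, vessels and parenchyma, on both diets, so that unequal labelling is not mistaken for nerve loss.
5. Choose the vector on coverage first and background second. If a class is absent, reconsider the promoter or capsid. PHP.S and AAVrg also reach both classes.
6. Inject the second cohort and measure segments away from fluorescent cells. Report the classes separately, remembering that some sensory axons express TH.
7. If you later need sensory-restricted expression, keep the ubiquitous promoter and use a Cre-dependent construct in Nav1.8-Cre mice. Include Cre-negative controls and inspect adipocytes for leak.

Then report length per volume alongside adipocyte size and depot volume, because enlarging cells can dilute an unchanged network. Validate any fine branching measurements against the immunostains.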